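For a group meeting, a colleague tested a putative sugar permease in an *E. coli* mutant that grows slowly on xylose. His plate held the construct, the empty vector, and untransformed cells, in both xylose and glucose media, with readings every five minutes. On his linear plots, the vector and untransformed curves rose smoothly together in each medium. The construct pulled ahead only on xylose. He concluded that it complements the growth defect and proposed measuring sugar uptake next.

The empty-vector curve follows the untransformed curve from the very start, and that makes his comparison trustworthy. An empty vector misleads when it harms the host and an insert removes the harm. This can happen with pBAD30 in GR536, where the intact plasmid promotes lysis by prophage ϕ80. The warning would be an early stall or dip in the vector culture, typically below an OD600 of about 0.25, that sets it apart from plasmid-free cells.

His readings were frequent enough to catch such an event, and his linear axes would have displayed it. With no vector penalty in either medium, there is nothing of that kind for the insert to relieve. He has no reason to add plaque assays, rebuild the host, or replace the control.

The ordinary interpretation is right. The gene improves growth specifically where the mutant is impaired, so he can report complementation against the empty vector. He should go ahead with the uptake measurements, which will test whether the protein actually transports xylose.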